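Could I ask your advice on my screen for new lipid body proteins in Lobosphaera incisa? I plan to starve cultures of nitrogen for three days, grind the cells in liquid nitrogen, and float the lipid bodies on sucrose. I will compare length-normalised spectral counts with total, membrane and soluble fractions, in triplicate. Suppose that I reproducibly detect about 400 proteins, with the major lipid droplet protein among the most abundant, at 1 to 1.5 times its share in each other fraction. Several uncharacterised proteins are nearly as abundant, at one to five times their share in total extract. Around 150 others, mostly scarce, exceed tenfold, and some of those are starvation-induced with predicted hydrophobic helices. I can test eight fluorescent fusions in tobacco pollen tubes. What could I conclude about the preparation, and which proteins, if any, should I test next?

The natural move is to take the tenfold-enriched, starvation-induced proteins, but let's first see how our known resident behaves. The major lipid droplet protein is enriched only 1 to 1.5 times, so that cutoff would reject our best positive control.

Does that mean flotation failed? It might, and triplicates wouldn't tell us, since contamination can be reproducible. But starved cells are packed with lipid bodies, and grinding may scatter their fragments and coat proteins into the membrane and soluble fractions. Our comparison fractions may therefore contain the very thing we are trying to enrich. Spectral counts also saturate for abundant proteins, compressing their ratios. The marker's abundance supports the presence of lipid body material, but we cannot claim purity.

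Why, then, would 150 proteins enrich so much better than the marker? Some could be real residents that stay attached more tightly. However, scarce proteins give near-zero denominators, especially in complex total extract, where they compete harder for detection. Others could belong to membranes or plastoglobules that float with the oil. Hydrophobic helices fit those contaminants equally well, and nitrogen starvation induces much besides lipid body proteins.

The abundant unknowns have better-supported counts and behave much like the marker. They could be abundant carryover, but their modest enrichment is no reason to reject them here.

I would give up to six of our eight slots to those abundant uncharacterised proteins, favouring the higher ratios, and the rest to the best-counted, induced proteins from the tenfold group. I expect the abundant group to yield more true residents, though my confidence is only moderate.

Before cloning, we should check how plastid, ER and cytosolic markers behave in the same data, because if they match the droplet protein's ratios, this ranking has little support. In the pollen tubes, we should require colocalisation with a neutral lipid stain, treating negatives as inconclusive because an algal protein may lack its targeting partners there.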